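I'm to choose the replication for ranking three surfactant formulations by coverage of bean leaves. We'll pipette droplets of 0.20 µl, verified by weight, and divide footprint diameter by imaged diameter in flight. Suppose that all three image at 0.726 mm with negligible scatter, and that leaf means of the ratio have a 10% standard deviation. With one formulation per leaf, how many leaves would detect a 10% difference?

Replicating a ratio won't help if its reference shifts between groups. I think of mutant B cells, whose advantage can be overstated because they hold back the normal cells used for comparison. The equivalent here would be bubbles puffing up the surfactant-rich droplets and dragging their scores down.

For that, the imaged diameter must exceed what the liquid accounts for. But (6V/π)^(1/3) for 0.20 µl is 0.726 mm, just what all three show. The ordinary spreading factor is valid, and I can size the experiment on it.

For 80% power at a two-sided 5% level, each pairwise comparison needs roughly 16 × (SD/difference)² leaves per group. That gives 16, and allowing for the small sample, I'll book 17 per formulation.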